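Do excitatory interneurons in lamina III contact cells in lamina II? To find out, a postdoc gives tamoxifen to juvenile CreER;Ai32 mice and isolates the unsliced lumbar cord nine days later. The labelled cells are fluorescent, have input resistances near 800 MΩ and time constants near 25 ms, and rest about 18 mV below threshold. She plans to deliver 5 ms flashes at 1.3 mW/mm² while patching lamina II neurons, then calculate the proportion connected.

An evoked synaptic current in this experiment requires both a connection and a presynaptic spike. Counting responses therefore measures connectivity only if the flash brings labelled cells to threshold.

1. Start with membrane charging. A photocurrent I flowing for time t through resistance R, with time constant τ, produces ΔV ≈ I × R × (1 − exp(−t/τ)). Here the bracket equals 0.18, so each picoampere supplies about 0.145 mV. Crossing 18 mV takes roughly 125 pA, or somewhat less with slow channel closure.

2. Estimate the current available. It rises after tamoxifen, probably because opsin accumulates. A rough guide is I (pA) = 9 × days − 53. This rests on one driver in juvenile cord under similar light and should not be extended outside days 7 to 24.

3. Combine the expressions. Day nine gives about 28 pA and 4 mV, far short of threshold despite the fluorescence and high resistance. Day 21 gives about 136 pA and 20 mV, which is only just enough. Her essential change is thus to wait at least three weeks, inducing earlier if she needs young tissue.

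4. Replace the estimate with measurements. She should record peak photocurrent at −70 mV during a 500 ms light step, plot it against days since induction, and use the chosen delay in every group.

5. Test repetition separately, since the equation describes only one pulse. Populations with similar photocurrents can differ in reliability, and some fail at 2 Hz while others follow 10 Hz. The contributions of cell type, lighting and preparation are unresolved. She needs spike probability and jitter from rest at 0.1, 2 and 10 Hz under her mapping light.

6. Map at a verified rate, beginning with ten 5 ms flashes at 0.1 Hz. Short, invariant latencies suggest direct input, which tetrodotoxin plus 4-aminopyridine can help confirm. Requiring responses to follow fast trains could discard real connections.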